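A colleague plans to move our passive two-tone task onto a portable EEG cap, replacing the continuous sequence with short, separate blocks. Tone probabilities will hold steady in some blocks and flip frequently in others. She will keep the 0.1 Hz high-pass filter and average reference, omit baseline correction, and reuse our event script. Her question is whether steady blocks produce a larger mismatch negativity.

Conventional scripts accept deviants only after five identical tones, which with this preprocessing can show a strong mismatch response yet miss its dependence on stability. Requiring at least two identical predecessors for both deviants and standards, then subsampling standards to equal deviants at each preceding run length, detects that dependence. This advantage is known from one paradigm in healthy young men, and may not carry over to her short blocks. She should therefore label the recordings both ways, hold preprocessing fixed, and compare the two stable–volatile estimates and their confidence intervals.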